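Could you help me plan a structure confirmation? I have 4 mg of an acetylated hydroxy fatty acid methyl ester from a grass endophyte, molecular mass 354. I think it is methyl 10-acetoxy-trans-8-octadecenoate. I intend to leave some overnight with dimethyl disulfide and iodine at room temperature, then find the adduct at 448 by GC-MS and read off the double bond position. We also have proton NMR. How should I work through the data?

Reserve a portion for hydrogenation first, because the sulfur products cannot settle this alone. Your proposed acetate is allylic, so it will mostly replace acetate with SMe while keeping a double bond. Searching for 448 would miss the main products.

1. Allow four days, since little happens overnight. Even then, expect roughly 60% mono(methylthio) alkenes and only a quarter tris(methylthio) compounds.

2. Look first for the thioethers at 354 − 12 = 342, then for tris compounds at 342 + 94 = 436.

3. Calculate the masses of the groups flanking the C8 to C10 unit. Your alkyl tail is 113 and your ester side is 143. Adding 86 gives m/z 199 and 229, one for each thioether. Sulfur enters at either end of the unit, so one pure acetate gives both.

4. Examine spectra across each peak, and label overlapping isomers as mixtures. A small, earlier peak with a matching spectrum is probably cis material.

5. Add 60 to each flanking mass to get the tris fragments, m/z 173 and 203. Stereoisomers may give several peaks.

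6. Check the thioethers in CDCl3 for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and SMe near 1.97.

7. Hydrogenate the reserve over Adams' catalyst before any hydrolysis. Acetylate and methylate as needed, then locate the oxygen by alpha cleavage. Oxygen at C10 puts the original double bond between C8 and C9. Oxygen at C8 puts it between C9 and C10.

Any free alcohol you kept would give mainly the normal bis(methylthio) adduct in a day. Hydrolysis in acetonitrile/HCl destroys that adduct, however, leaving mostly thioethers again.

These proportions rest on limited evidence from trans model compounds, so recheck them on aliquots if you alter time, temperature or iodine loading.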